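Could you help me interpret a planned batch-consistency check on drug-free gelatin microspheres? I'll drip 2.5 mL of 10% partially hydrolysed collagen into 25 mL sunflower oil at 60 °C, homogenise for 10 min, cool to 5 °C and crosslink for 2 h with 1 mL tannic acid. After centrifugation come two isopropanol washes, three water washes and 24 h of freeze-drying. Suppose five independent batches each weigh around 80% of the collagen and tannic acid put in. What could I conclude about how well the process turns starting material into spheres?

I'm comparing a washed, freeze-dried solid with powders weighed from the bottle, so I need to ask whether a gram means the same on both sides. The collagen input is only 250 mg, and any bias shared by all five batches would survive averaging.

My first thought is retained oil, which freeze-drying won't remove. Roughly 25–30 mg would add ten percentage points, assuming the tannic acid mass is modest. However, most oil is decanted, the spheres form from aqueous droplets, and two generous isopropanol washes should dissolve the remaining film. With the pellet properly resuspended, I'd expect a small residue, far too little to disguise a poor recovery.

Water doesn't quite cancel either. Gelatin powder typically holds roughly 10% moisture, while the promptly weighed product probably holds less. That would understate recovery by several points, without changing the overall picture.

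I'd conclude that the process reproducibly recovers about four-fifths of the input mass as washed, crosslinked material, with the rest probably lost as soluble peptides, unbound tannic acid, fines and transfer residue. Provided I count tannic acid as its dry mass and see spheres under the microscope, I'd report a good, consistent microsphere yield of about 80%.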